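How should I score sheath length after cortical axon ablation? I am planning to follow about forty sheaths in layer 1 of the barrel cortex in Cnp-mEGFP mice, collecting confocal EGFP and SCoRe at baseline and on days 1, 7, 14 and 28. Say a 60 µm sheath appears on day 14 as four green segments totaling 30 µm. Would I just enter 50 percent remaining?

Images like that arise because most sheaths outlive their axons, and their fluorescence can become a row of bright patches. Thin membrane may persist between patches. Limited, qualitative evidence suggests confocal can miss links that two-photon shows, so your 50 percent is a lower bound. SCoRe will not settle it, since reflectance drops most steeply on day 1 while membrane EGFP persists.

Trace EGFP through any dim connections, subtract only signal-free breaks over 1.5 µm, and calculate 100 × current length / baseline length. Another 12 µm of membrane would make your example 70 percent. For unresolved gaps, give the end-to-end span too.

To make connections detectable, run a check before your baselines. Rescan a few patchy sheaths and healthy neighbors with more power or averaging. Compare gaps with nearby background, accepting only thin strands along the sheath in individual slices, because blur and crossing processes also contribute signal. If strands appear, keep those settings throughout. If not, image the same sheaths by two-photon at 920 nm, and switch only if you gain meaningful length.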